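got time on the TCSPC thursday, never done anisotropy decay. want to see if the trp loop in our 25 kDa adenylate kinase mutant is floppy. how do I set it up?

Excite at 295 nm to avoid neutral tyrosine, collect at 345 nm through a 320 nm long-pass filter, and look for depolarization faster than overall tumbling, which should take about 10 to 12 ns at 20 °C. This assumes the loop Trp is the only one. Check beforehand that the instrument has a suitable pulsed source and UV polarizers.

Bring freshly gel-filtered protein at an A295 near 0.1, matched buffer, dilute Ludox and N-acetyltryptophanamide (NATA). If you have the Trp-free parent, check that it barely emits at the same concentration and pH, since an occasional tyrosine ionizes near pH 8 and mimics Trp. Use a thermostatted quartz cuvette, a repetition rate around 10 MHz and a 50 ns window, keeping counts below 1% of the pulse rate to avoid pile-up.

Record the instrument response with Ludox at 295 nm, filter removed. Then, with vertical excitation, alternate vertical (VV) and horizontal (VH) emission for equal times until VV peaks above 20,000 counts. Repeat with horizontal excitation to get G = HV/HH from the total counts. Add buffer blanks and a lifetime decay with vertical excitation and emission at 54.7°. Run NATA first, since its anisotropy should reach zero almost immediately, and an offset usually means G is wrong.

Inspect r(t) = (VV − G·VH)/(VV + 2G·VH), but fit VV and VH together by reconvolution, trying one correlation time and then two. A floppy loop typically gives a substantial component around 0.5 to 3 ns, while a rigid site mostly shows tumbling. Expect an initial anisotropy of about 0.25 to 0.3. Much lower suggests motion too fast to resolve, especially with an LED, and higher suggests scatter. If the slow time wanders, fix it at 11 ns, because Trp's short lifetime constrains it poorly.

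The side chain can also wobble on a rigid loop, so bring Ap5A and repeat with about twofold excess to close the enzyme. A smaller nanosecond amplitude would support a mobile loop that orders on binding.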